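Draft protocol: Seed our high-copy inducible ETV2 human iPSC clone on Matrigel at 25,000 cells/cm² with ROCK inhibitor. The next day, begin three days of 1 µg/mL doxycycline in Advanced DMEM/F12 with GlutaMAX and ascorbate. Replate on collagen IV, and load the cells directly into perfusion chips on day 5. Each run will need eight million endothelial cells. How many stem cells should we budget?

Comments: This induction is arranged like a growth step, with rich medium and room to spread. Conditions chosen to multiply cells need not favour a forced change of identity, so a healthy total count can conceal a shortage of the cells you want.

The medium listed is LaSR, in which ETV2 induction can give only about 30% CD31+CD144+ cells. A budget based on total counts could thus fill the chips mostly with other cells.

Plain, insulin-free DMEM/F12 can give over 90%, although numbers fall. Insulin alone lowers purity, but the full cause is unknown, and findings from other labs are mixed. Secure purity first and expand afterward:

1. Provisionally budget three million stem cells, allowing a margin on a day 5 yield of about four endothelial cells each.
2. Seed at 100,000–300,000 cells/cm² in mTeSR with ROCK inhibitor, for near confluence overnight.
3. Induce for three days in DMEM/F12 containing only 1 µg/mL doxycycline, and tolerate the losses.
4. Replate at 30,000 cells/cm² on collagen IV in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.
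5. Pilot this beside the draft medium, and fix the budget from measured purity and double-positive yield.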